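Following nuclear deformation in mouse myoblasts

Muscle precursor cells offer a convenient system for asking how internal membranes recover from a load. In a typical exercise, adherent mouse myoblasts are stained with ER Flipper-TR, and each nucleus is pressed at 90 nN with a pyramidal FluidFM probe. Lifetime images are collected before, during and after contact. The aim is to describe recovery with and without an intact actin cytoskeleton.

Begin by replacing the pyramid with a sharpened cylinder (1 µm aperture, 50° bevel). Retraction looks like simple unloading, but pulling a pyramid out of a deep indentation appears to stress the cell again, lifting envelope and ER lifetimes above their indented values. Cylinders load more locally, leave lifetime level or slightly lower on removal, and can reveal actin effects that pyramids hide.

Approach at 1 µm/s, keeping hold time and retraction speed constant. Image at baseline, throughout the hold, immediately after retraction and five minutes later. Treat envelope, ER and contact site separately, taking the long lifetime from a two-exponential reconvolution with the short component fixed within each image. For each cell, calculate:

Loading response = indented lifetime − baseline lifetime

Withdrawal response = first retracted lifetime − last contact lifetime

Never fit a positive withdrawal response as relaxation. Compare it with untouched cells and cells kept indented equally long. Even an excess only suggests mechanical stress, since the dye senses lipid packing. Evidence is limited to one human line, so pilot both shapes, at similar stiffness, in myoblasts.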